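A hasty reader of cortical images might dismiss any inhibitory contact lacking the customary marker, gephyrin. Yet many real synapses have none detectable, especially small ones on cell bodies, which consequently get undercounted. Making a common trait compulsory concentrates the losses in whichever group tends to lack it.

**Exercise**

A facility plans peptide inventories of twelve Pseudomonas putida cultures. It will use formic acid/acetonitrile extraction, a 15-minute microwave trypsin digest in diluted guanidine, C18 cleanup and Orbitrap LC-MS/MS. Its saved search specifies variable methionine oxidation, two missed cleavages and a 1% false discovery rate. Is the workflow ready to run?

**Solution**

The saved search makes nearly complete cutting compulsory, much as the microscopist demands gephyrin. Long peptides left by a quick digest correspond to the unmarked synapses: they are present, but ineligible. Their spectra will go unassigned, leaving inventories that are thin and skewed toward short sequences. The search needs revising first.

With this preparation, peptides carrying many uncut sites can outnumber the rest. Expect about 2.4 times as many identifications with five missed cleavages as with two. Even settling for three sacrifices about a third.

Because the restricted output cannot reveal these losses, plot raw masses for all fragmented precursors. Raise the mass ceiling to about 6,000 Da, with length and charge limits to match. Search representative runs at two, three, four and five, holding other settings constant, and go further if yield still rises. Apply the smallest limit near the plateau to all twelve cultures.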